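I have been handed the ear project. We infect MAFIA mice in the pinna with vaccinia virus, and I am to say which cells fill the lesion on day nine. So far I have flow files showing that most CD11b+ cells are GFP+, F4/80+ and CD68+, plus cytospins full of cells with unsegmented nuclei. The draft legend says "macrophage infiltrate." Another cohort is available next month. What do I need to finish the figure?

Normally I would count four agreeing features and write "macrophages," but Ly6G+ cells in infected skin can show all four, and they probably do not come from monocytes. Day nine is no reassurance, since they can accumulate after monocytes and dominate the second week. I could be misnaming the largest population.

Above all, I need Ly6G and Ly6C in the panel. I will order clone 1A8 for Ly6G, because anti-Gr-1 binds both antigens. After gating CD11b+ singlets negative for CD19, CD90 and NK1.1, I will separate Ly6C+Ly6G− from Ly6C+Ly6G+ cells. Only then will I read GFP, F4/80 and CD68 in each, against fluorescence-minus-one controls. Harvests on days three, five, nine and twelve should catch any switch.

Subtracting the Ly6G+ percentage from 100 gives me only a ceiling for monocytes/macrophages, since dendritic cells and eosinophils remain. Separate CX3CR1-GFP mice would help with origin, as reporter-negative cells are unlikely to be monocyte-derived.

For now, my legend will read "CD11b+ myeloid cells expressing the Csf1r reporter, F4/80 and CD68, with mononuclear morphology."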